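A fitted molecular energy model is meant to predict the cost of twisting or stretching a molecule. Some add fixed single-atom energies to adjustable interactions. Setting the former from the training average distorts the latter. Routine tests look fine, yet an unsampled barrier can become a dip, probably because the model lacks a deep binding well.

Neutron scattering analysis is meant to measure the interface between finely mixed oil and water. It usually prescribes one smooth step between the liquids. With sugar surfactants it can return too much area and too little roughness, probably because their headgroups form another layer. In both methods, the fitted part appears to compensate silently for the prescribed part.

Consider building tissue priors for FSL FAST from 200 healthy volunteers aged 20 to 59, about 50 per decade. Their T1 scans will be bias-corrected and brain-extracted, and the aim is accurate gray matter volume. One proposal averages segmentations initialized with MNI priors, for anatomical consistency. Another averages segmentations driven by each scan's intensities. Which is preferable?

The first proposal prescribes part of the answer for every volunteer. Errors introduced that way are shared, so a mean removes the noise around them and leaves them standing. The MNI maps match the single-atom energies and the smooth step, while the tissue labels match the interactions and the area. MNI initialization appears to turn some gray matter into white, so clean-looking priors could yield misleading volumes.

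Unlike a fixed energy, a prior can be released after initialization, but in FAST that is no protection. MNI seeding still biases the labels, and some bias reaches their average. Take the second proposal. For each decade, align the scans rigidly to MNI and average them, then repeat nonlinear registration and averaging until the template settles. Transform the prior-free partial volume maps and average each tissue. Finally, resegment everyone with their decade's priors (`-A`, with the transform in `-a`), setting `-P` so that the priors act in the final classification as well as at the start.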